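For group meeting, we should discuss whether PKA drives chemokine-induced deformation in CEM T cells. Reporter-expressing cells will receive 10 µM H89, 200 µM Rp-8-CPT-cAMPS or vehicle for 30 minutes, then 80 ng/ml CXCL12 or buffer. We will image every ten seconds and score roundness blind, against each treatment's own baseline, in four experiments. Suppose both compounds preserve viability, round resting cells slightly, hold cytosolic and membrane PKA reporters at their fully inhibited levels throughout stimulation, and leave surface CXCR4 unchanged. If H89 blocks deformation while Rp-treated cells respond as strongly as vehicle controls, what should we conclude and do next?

If both compounds silence PKA and only one stops deformation, loss of PKA activity cannot readily explain the block. Before accepting that, we should ask whether Rp simply inhibited less well. It competes with cAMP and can be overcome, but both reporters stayed fully inhibited throughout stimulation. A tiny pool invisible to either reporter remains possible, though we have no positive reason to invoke one, especially with the membrane reporter covering the likeliest location.

Could H89 have left the cells unable to detect the chemokine, or just made them sick? Preserved surface CXCR4 and viability argue against receptor loss and gross toxicity. The resting rounding does not explain the split either, since both compounds cause it and we score against each treatment's own baseline. A rounder start might flatter the Rp response a little, but it could hardly manufacture a full response absent from the buffer controls. Blind scoring at ten-second intervals also makes bias or a missed transient unlikely.

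That leaves the compounds' different mechanisms. H89 occupies the ATP site, and at 10 µM it risks inhibiting several other kinases. ROCK is our leading suspect because it supports the myosin contraction that reshapes a lymphocyte. We are fairly confident that H89 is acting through something besides PKA, but much less sure which target is responsible. Even if a ROCK inhibitor copied the effect, it would show that deformation needs ROCK without proving what H89 hit, and our answer about PKA would stay the same.

We should tell the group that CXCL12-induced deformation in these CEM cells does not require measurable PKA activity, and that the H89 block is probably off target. PKA may still contribute to resting shape. Our next step is to present the reporter and roundness traces together and drop PKA as the proposed driver, with no further experiments needed for that decision.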